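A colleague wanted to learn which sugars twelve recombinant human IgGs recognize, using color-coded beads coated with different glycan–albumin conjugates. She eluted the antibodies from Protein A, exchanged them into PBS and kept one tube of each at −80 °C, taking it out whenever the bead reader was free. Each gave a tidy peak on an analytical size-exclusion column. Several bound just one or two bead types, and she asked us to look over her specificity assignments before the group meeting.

The assignments should wait, because these antibodies were repeatedly frozen without protection. That can make IgG bind a few unrelated targets, probably through partial unfolding or aggregation, and the pattern can pass for specificity. Size-exclusion chromatography (SEC) may show almost no change. The damage lies in the antibody, so using beads offers no escape.

She should repeat the work as follows.

1. Make fresh antibody, since a stabilizer cannot be expected to rescue the old tubes. Neutralize the Protein A eluate immediately, as even minutes in strong elution acid can cause similar artifacts. Follow with preparative SEC if possible.
2. Record the concentration, hold back an unfrozen portion and assay it soon.
3. Before any freezing, add one volume of 1 M trehalose to four of antibody, and multiply the concentration by 0.8. Alternatively, add one volume of 10% bovine serum albumin (BSA) to nine, and multiply by 0.9. This is the most important change. BSA suits a bead buffer that already contains it, but interferes with later absorbance readings, SEC and labeling.
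4. Freeze 20 µL aliquots rapidly, keep them at −80 °C and thaw each just once in water.
5. Carry an IgG with a known protein target through the same purification and storage.
6. Find the beads that report damage. Compare fresh control IgG with portions deliberately freeze–thawed in plain PBS or briefly acidified, and flag beads that gain signal. Dinitrophenylated BSA is worth including.
7. Doubt hits that appear in the control, track charge or require one linker. Favor those shared by related glycans, and confirm them independently.
8. Shelve antibodies that bind only flagged beads. This may exclude a real binder, so retest important ones after preparative SEC or new expression.

The supporting evidence is narrow and comes from slides, so step 6 also checks how far it applies to her beads.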